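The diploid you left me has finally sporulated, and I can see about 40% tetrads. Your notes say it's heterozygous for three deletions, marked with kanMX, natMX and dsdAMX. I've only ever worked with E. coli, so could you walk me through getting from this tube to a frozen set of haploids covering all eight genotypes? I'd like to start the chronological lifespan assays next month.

That's plenty to dissect. Digest a little pelleted culture in 50 µL of 1 M sorbitol with 0.5 mg/mL Zymolyase 100T for about ten minutes at 30 °C, dilute gently, and run a stripe onto YPD. Have someone show you the micromanipulator, dissect 24 tetrads, and grow for three days at 30 °C.

Replica plate lightly onto YPD with G418 (200 µg/mL), YPD with nourseothricin (100 µg/mL), and ammonium-free minimal medium with D-serine (2 mg/mL), supplementing any auxotrophies. Keep tetrads where every marker segregates 2:2. Treat D-serine calls as provisional, since even clear ones can be wrong.

Choose at least three isolates per genotype, matched for mating type and auxotrophies, which affect lifespan. Confirm deletions and mating type by PCR, testing every isolate, including D-serine negatives, for both dsdAMX and the intact gene. Check growth on glycerol to exclude respiratory mutants. Freeze fresh YPD cultures in 15% glycerol at -80 °C. Allow three weeks, including practice.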